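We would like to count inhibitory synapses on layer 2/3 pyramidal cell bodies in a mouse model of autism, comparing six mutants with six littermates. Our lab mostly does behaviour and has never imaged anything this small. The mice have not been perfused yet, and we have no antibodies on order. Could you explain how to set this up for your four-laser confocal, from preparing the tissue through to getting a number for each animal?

I'd count VGAT puncta paired with GABA-A receptors around each soma. Score gephyrin separately, since real somatic synapses can lack detectable gephyrin, and a mutation altering it could mimic synapse loss.

1. Order guinea pig anti-VGAT, rabbit anti-GABA-A γ2, mouse anti-gephyrin (mAb7a), chicken anti-NeuN and cross-adsorbed secondaries. Pilot on spare mice. Evidence on gephyrin's coverage is mixed, so check how many pairs have it.
2. Perfuse with 4% PFA and postfix for only 2 hours, since overfixation masks receptors and gephyrin. Sink in 30% sucrose and cut at 40 µm.
3. Block in 10% goat serum with 0.3% Triton. Give primaries 48 hours at 4 °C (start at 1:500) and secondaries 2 hours at room temperature, with NeuN on 405 nm. Stain littermates together, including a no-primary control.
4. Image 15 to 20 pyramidal-shaped somata across three matched sections per mouse, using 63x oil, 70 nm pixels, 0.2 µm steps and constant settings and depth.
5. Blind to genotype, count VGAT/γ2 pairs per 100 µm of perimeter in Fiji. Average per mouse and compare six against six.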